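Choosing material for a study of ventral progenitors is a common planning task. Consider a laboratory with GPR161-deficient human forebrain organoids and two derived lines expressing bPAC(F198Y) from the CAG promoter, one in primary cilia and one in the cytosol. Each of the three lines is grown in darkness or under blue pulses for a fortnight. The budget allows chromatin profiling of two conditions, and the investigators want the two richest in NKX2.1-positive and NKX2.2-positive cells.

Rank the conditions by cyclase activity before considering location. The parental mutant, dark or lit, should be most ventral. Dark F198Y lines should be similar or slightly less ventral, and both illuminated bPAC lines should be least ventral. The two parental conditions are therefore the first choice.

Ranking by location would wrongly place the illuminated cytosolic line near the top. Although ciliary cAMP can inhibit Hedgehog selectively in other systems, prolonged elevation suppresses ventralisation in these organoids whether its source is ciliary bPAC, cytosolic bPAC or forskolin. Sustained production may overwhelm the separation between compartments, but that explanation is untested. A strongly expressed, chronically lit cytosolic cyclase counts as an active treatment until specificity has been shown under the same conditions.

Because the evidence is limited, confirm the ranking in sibling organoids. Score NKX2.1 and NKX2.2 separately from PAX6, as they need not change reciprocally. Include FOXA2 and GSX2 to identify the region, since GPR161 loss can give hypothalamus-like tissue despite a telencephalic protocol. Commit the samples only after this staining.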